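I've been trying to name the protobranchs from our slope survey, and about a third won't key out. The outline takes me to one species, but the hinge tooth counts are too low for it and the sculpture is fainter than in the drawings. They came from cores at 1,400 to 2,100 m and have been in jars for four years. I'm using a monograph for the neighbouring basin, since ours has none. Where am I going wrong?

My best bet is that you are keying juveniles against descriptions of adults. Protobranchs add hinge teeth as they grow, their sculpture often strengthens with size, and cores mostly catch small individuals, whereas monographs tend to figure large ones.

To check, take 20 to 30 specimens of one outline across the size range, including some that key properly, and plot anterior and posterior tooth counts against shell length. Add the monograph's values at their stated sizes. If the awkward ones sit at the small end of the same trend and have matching prodissoconchs, name them from the adults in the series. Count on a clean, opened valve under low side lighting, because the tiny teeth beside the umbo are easily missed.

If they have fewer teeth at the same length, you may have a regional form or a species the monograph doesn't cover, which is quite likely in an unrevised basin. A gradual shift with depth suggests variation within a species. Two distinct groups in the same core suggest two species, particularly if prodissoconch size or hindgut coiling also differs. You can often see the gut through a wet shell in transmitted light.

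Storage could also have weakened the sculpture, since unbuffered formalin and acidified ethanol both etch shells, though this is less likely to change tooth counts. Look for chalky surfaces, lifting periostracum and soft margins, and see whether the failures cluster by jar rather than by size. If so, photograph the best specimens now and move the material to fresh 80% ethanol, keeping a few rinsed valves dry.

For whatever remains, use consistent labels such as Yoldiella sp. A, or "cf." where the match is close, and keep vouchers. Try the deep-sea protobranch papers by Allen, Sanders and colleagues, especially for Atlantic material, then send a specialist scaled images of the exterior, hinge and dorsal view, with depths. Consistently separated morphospecies will serve for most survey analyses.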